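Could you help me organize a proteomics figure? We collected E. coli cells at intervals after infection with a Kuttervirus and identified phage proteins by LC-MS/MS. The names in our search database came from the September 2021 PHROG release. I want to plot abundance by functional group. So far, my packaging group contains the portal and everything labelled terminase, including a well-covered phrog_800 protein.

Move phrog_800 to nucleotide metabolism as a putative deoxynucleoside kinase, after confirming three things in your phage. Check that a separate small terminase gene adjoins the large one, that phrog_800 lies far away among genes such as thymidylate synthase, and that its profile matches deoxynucleoside kinases in pdb70 over most of its length. Agreement among these overrides the label. Peptide coverage identifies the protein and a PHROG score identifies its family, but neither validates the name, which would distort your packaging curve. Give the old label, release and evidence in the legend, noting that kinase activity is inferred.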